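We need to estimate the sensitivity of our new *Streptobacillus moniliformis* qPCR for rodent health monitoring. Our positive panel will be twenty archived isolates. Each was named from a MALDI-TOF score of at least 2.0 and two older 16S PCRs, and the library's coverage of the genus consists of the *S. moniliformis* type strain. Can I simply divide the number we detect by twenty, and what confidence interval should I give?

Closely related species share many protein peaks and 16S primer sites. A sister species absent from your library can therefore pass all three of your tests, even when distant streptobacilli score poorly. Your panel is established only to genus, and if the qPCR correctly rejected a sister, you would count that as a miss.

Settle the denominator first.

1. Relabel the isolates "*Streptobacillus* sp." and sequence nearly full-length 16S, including the first 300 bases. Do not accept 98% identity as proof.

2. Make a bootstrapped maximum-likelihood tree from aligned, concatenated *groEL*, *recA* and *gyrB*, with type strains and verified isolates. Admit only those within the *S. moniliformis* cluster.

3. For borderline placements, compute average nucleotide identity to the type strain both ways, applying the 95–96% boundary.

4. Divide confirmed members detected by confirmed members tested, and give an exact binomial interval. Move any sisters to your specificity panel.

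Evidence on such mislabelling is limited and inconsistent between laboratories. All twenty may be right, but check the old labels against the sequences before counting.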